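Sparse labelling aims to light up a few neurons so that their branches can be traced. A diluted viral driver triggers the fluorescence. The hippocampal dilution is far too weak for cerebellar Purkinje cells, probably because they switch on less readily, and they need a richer mixture.

Sedimentation assays aim to detect protein clustering. The beta form of CaMKII seems not to cluster at the speed used for alpha, probably because its clusters sink slowly, but ultracentrifugation exposes them. In each case, an able system has been asked too gently.

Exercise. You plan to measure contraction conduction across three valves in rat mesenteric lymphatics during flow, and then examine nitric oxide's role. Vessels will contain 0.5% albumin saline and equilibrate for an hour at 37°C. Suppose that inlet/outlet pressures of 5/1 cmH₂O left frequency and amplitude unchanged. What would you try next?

Solution. This negative would rest on one modest input. Since thresholds vary, silence cannot distinguish inability from understimulation. Read the gradient as the driver dose or rotor speed: in a long vessel it probably generates too little shear, and you might discard healthy preparations. Larger gradients might help, as the parallels suggest, but the known remedies here are different.

Three- and four-valve segments usually ignore such gradients in plain albumin saline, while two-valve segments usually respond. Check the endothelium with 1–10 µM acetylcholine and try flow in a short segment. If both work, add 1 mM L-arginine to the luminal solution of your long vessels; most should show inhibition, to be reported as enhanced. Arginine often defeats 100 µM L-NAME, so perform blockade separately, in unsupplemented two-valve segments.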